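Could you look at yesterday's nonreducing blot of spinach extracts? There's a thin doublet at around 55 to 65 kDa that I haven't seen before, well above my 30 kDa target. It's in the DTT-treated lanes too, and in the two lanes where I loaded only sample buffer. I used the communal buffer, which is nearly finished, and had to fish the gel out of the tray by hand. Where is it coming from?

It is almost certainly keratin from skin or dust, most likely in the communal sample buffer. Keratins run at about 55 to 65 kDa, and many rabbit sera recognize them. Bands in the buffer-only lanes argue against Rubisco or a dimer of your target, as does their persistence in DTT for a disulfide dimer.

The pattern on yesterday's blot should help locate the source:

- Bands confined to loaded lanes point to the sample buffer, or less often to tubes and tips. Make fresh buffer and freeze your own aliquots.
- A line continuing between lanes or through unloaded wells suggests the running buffer or dusty wells. Replace the buffer and rinse the tank and wells.
- Handling the gel would leave smudges or fingerprints, so it is unlikely to explain a neat doublet. Still, use clean gloves and a gel spatula.

On your next gel, run old and fresh sample buffer alone, with an empty lane between them. If only the old buffer gives the doublet, replace it and warn the other users. If both do, replace the water and stocks used to make them.

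Extracts already mixed with the old buffer will keep the bands, but yesterday's 30 kDa result should be usable. Repeat with clean buffer if you need to assess dimers, since those would run right under the doublet.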